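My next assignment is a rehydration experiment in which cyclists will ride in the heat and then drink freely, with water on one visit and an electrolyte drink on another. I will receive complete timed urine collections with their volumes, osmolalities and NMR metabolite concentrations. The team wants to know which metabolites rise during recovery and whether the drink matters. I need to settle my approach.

Division by osmolality cancels dilution only for readings that dilute too. A fixed reading doubles whenever osmolality halves, faking time or drink effects. So I will first plot raw concentrations against osmolality on log axes and run diluted pooled urine with blanks. If a metabolite is quantifiable with a slope near one, I will divide. If it is broadly unreliable, or stays in a narrow band even on deliberate dilution, I will try excluding it. If it dilutes properly but is flat in the cyclists, its rise may be real, and I will examine concentration times volume before discarding it.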